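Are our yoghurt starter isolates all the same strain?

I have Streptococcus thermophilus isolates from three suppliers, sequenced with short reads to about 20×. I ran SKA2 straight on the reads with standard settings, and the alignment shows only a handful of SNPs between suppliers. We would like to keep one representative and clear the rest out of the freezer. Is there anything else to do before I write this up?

Keep the tubes for now, because those distances are probably too small. SKA2 normally ignores k-mers seen fewer than five times. At 20×, that removes plenty of real sequence, and since a site must survive in most isolates to enter a filtered alignment, most true SNPs can vanish.

Use `ska cov` with the same k, making sure to include your thinnest read sets. Look at its proposed cutoff and at the dip between the error and coverage peaks, which is the more sensitive choice. Expect about 3. Pass your value to `ska build --min-count`, starting again from the FASTQs. That should recover around nine SNPs in ten, with the odd false call.

Next, check that `ska nk` gives totals near the genome length. Low totals point to dropout, and high ones to errors or contamination. Recalculate distances, look at missing sites, and try adjacent cutoffs. If the answer keeps changing, get more reads.

Don't just scale up your old numbers. The expected losses come from simulated alignments, and only a rerun will show yours. State the depth and cutoff in your write-up.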